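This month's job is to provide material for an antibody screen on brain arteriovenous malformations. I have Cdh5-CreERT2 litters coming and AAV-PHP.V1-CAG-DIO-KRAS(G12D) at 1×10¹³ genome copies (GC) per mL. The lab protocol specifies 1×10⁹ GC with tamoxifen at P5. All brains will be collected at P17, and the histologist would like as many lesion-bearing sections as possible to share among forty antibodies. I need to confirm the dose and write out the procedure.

Is 1×10⁹ GC too much here? It would be if I needed a few separate lesions in mice that had to grow up. It gives something like 60 per brain and reduces long-term survival, so that sort of work starts near 3×10⁷ GC, for about two.

But these brains come out at P17, twelve days after injection, and the screen benefits from every lesion. Adult survival and wide spacing do not enter into it. Lowering the dose would only use more pups to fill the same slides. I will follow the protocol as written.

1. I will dilute the stock 1:100 in PBS with 0.001% Pluronic F-68. That makes 1×10¹¹ GC/mL, so 10 µL contains 1×10⁹ GC.

2. At P5, I will anaesthetise the Cre-positive pups and inject 10 µL retro-orbitally. Each gets 100 µg tamoxifen in corn oil subcutaneously during the same session.

3. Cre-positive littermates given empty vector and tamoxifen will provide normal vessels for comparison.

4. I will check the pups daily and apply our humane endpoints, since bleeding is possible even in a short experiment. There is no reason to go higher, as much larger doses can kill before weaning.

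5. At P17, I will collect the brains and look at the spinal cord and spleen for bleeding too. I will survey each brain throughout, because lesions can appear anywhere and may be just 300–500 µm wide.

6. In a subset, I will use latex infusion and clearing to confirm that the lesions have feeding arteries and draining veins.

7. The expected yield is only loosely known and titres vary, so the first litter will serve as my check on this lot. I will divide the sections required by the usable sections per brain, allow for losses, and book the remaining pups at 1×10⁹ GC if the yield is as expected.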